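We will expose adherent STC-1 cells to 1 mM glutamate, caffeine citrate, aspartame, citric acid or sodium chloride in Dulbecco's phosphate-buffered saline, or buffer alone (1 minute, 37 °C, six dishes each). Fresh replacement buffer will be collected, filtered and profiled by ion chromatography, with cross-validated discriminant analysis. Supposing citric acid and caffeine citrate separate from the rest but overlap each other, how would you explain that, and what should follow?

Caffeine citrate is caffeine combined with citric acid, so the two overlapping treatments share an ingredient that the others lack. Both supply about 1 mM citrate, which binds calcium and magnesium and slightly acidifies the buffer. Citrate left on the dishes could also appear directly in an anion chromatogram.

Could the pair instead be damaged cells leaking ions? The roughly 10 mM phosphate should hold the pH near 6.8 to 7, and one minute at that pH, with or without 1 mM caffeine, is far too mild to make killing a credible explanation.

The overlap is therefore best explained by the shared citric acid, and does not imply that the cells treat sour and bitter alike. Inspect which peaks drive the separation, and repeat with free-base caffeine, sodium citrate and pH-matched buffer, including cell-free dishes taken through the same exchange. Separation without cells would indicate carryover, while separation requiring cells would indicate a response to citrate or acidity. Free-base caffeine will show whether caffeine has a signature of its own.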